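Have you ever wondered how much a cell keeps from its last home?

There is a Bordetella respiratory mutant that looks incapable of growing in defined broth if you inoculate it from blood agar. Let it first form colonies on a solid form of the broth, and it does nearly as well as normal. Nobody knows why.

Equally unexplained is a probiotic E. coli that blood serum kills after growth in rich broth, but that multiplies in serum after growth in glucose minimal medium. Its apparent safety depends on the flask it came from.

Both times, the previous medium shapes what seems a fixed trait. Now to your plan.

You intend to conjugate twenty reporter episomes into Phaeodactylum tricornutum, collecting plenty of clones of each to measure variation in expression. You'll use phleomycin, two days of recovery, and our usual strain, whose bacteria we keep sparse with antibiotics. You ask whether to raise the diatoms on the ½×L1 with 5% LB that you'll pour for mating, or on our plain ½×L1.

You are again choosing where cells live just before a challenge, and they will arrive still shaped by it. Mating is your broth or serum, and readiness to acquire an episome is the seemingly fixed trait. Richer food isn't always better, as the probiotic shows, but here plain plates would leave you short of clones and perhaps blaming your donors.

Use the plates with LB. Expect about double the diatoms, and about double the exconjugants from equal numbers. Changed physiology is only a plausible explanation, and the evidence is slim, but the benefit holds with a few resident bacteria. Give the cells four days under lights at 18°C, then resuspend at 5 × 10⁸ per mL. Look at them under the microscope first. If bacteria are abundant, reduce them and compare both media at matched diatom density.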